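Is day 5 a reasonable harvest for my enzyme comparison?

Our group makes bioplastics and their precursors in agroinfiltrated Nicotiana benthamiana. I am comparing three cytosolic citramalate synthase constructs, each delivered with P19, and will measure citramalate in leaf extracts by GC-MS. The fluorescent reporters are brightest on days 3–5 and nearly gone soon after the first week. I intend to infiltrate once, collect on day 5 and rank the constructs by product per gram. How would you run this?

Yes, infiltrate once and harvest on day 5.

Sampling at peak expression causes trouble when the product is cytosolic PHB. That polymer accumulates so slowly that it can be undetectable on day 5, which is why it calls for a repeat infiltration that day and a harvest on day 13. Your product is citramalate, a soluble compound made in one enzymatic step, and it can be measured by day 5. The usual schedule suits it.

1. Grow plants to four or five weeks old, allowing about ten biological replicates per construct. Include controls that receive empty vector and P19.
2. Adjust each strain to the same OD600, for example 0.5, and combine the construct and P19 suspensions in equal volumes.
3. Infiltrate mature leaves of comparable age and mark the treated areas. Spread the treatments across the growth shelf so that position does not favor one construct.
4. On day 5, note the condition of the leaves. Cut about 100 mg from each marked area, weigh it and freeze it immediately.
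5. Grind the frozen tissue and extract polar metabolites with aqueous methanol containing a suitable internal standard. Keep the liquid extract, since that is where the citramalate will be.
6. Dry an aliquot, derivatize it by your usual silylation procedure for organic acids and run it on the GC-MS.
7. Calibrate against authentic citramalate, normalize to tissue mass and compare the constructs with their uncertainties.

As in any assay, confirm that your reference construct is above the controls and the quantification limit before ranking. Bear in mind that a higher yield can come from a more abundant or stable enzyme as well as from a faster one. Nothing you describe calls for a second infiltration or an extra eight days.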